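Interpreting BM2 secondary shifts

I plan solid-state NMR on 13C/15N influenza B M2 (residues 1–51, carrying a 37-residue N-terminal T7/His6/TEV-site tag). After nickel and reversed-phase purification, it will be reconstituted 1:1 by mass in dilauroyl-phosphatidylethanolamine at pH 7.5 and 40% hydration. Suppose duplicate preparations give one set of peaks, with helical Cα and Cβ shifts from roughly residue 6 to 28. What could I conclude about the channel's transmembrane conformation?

You could conclude that, in this membrane at pH 7.5, BM2 adopts one predominant, reproducible backbone conformation, with an α-helix from about residue 6 to 28.

Raised Cα and slightly lowered Cβ shifts relative to random coil are reliable signs of helix when they run through consecutive residues. At 1.5 Å per residue, these 23 residues extend roughly 35 Å, enough to cross the bilayer, and include the proton-selective His19 and gating Trp23. One set of peaks is consistent with equivalent subunits in a symmetric channel, although shifts alone do not establish subunit number, tilt or packing.

The tag is long, so it is natural to ask whether it could have imposed this structure. It is largely polar, however, and should remain flexible outside the bilayer, whereas the helix is held by backbone hydrogen bonds that are very costly to break within lipid. It might affect fraying of the first few residues, but it would not create a membrane-spanning helix, so the assignment stands.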